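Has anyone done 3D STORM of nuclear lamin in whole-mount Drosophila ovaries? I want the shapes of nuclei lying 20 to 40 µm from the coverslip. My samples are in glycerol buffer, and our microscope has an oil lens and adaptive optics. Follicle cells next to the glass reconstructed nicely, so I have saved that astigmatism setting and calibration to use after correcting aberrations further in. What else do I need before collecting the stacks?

You need a separate astigmatism amplitude for each depth, rising as you go in. The follicle cells worked because little index mismatch had accumulated. Further in, the spherical orders your mirror leaves uncorrected suppress ellipticity, and each plane's piece of lamina can collapse into a sheet. A fresh calibration would leave you with the same weak z signal.

Calculate the amplitudes by simulating spots with the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here d is depth, ns and ni are the sample and oil indices, and ρ is normalized pupil radius, with NAρ kept below ns. Refocus, remove just your corrected modes, and vary astigmatism until the fitted wx − wy curve matches the one from the coverslip. Add that amount after optimizing the mirror at each plane.

The method's support comes from brain slices, so test it on one ovary first. Spots should stretch in perpendicular directions on either side of focus, and the lamina should join across planes. Extra astigmatism will not help if background hides the blinks.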